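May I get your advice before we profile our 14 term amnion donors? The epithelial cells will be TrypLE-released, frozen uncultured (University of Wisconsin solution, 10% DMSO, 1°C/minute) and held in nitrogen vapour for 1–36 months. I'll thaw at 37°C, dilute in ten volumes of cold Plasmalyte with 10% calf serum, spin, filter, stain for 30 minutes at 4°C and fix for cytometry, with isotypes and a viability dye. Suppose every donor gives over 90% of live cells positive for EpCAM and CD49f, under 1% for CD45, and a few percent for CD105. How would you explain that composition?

The amnion's structure is the place to start. It has a single epithelial layer on a basement membrane, over sparsely populated, avascular stroma. TrypLE releases the exposed epithelium but does little to the collagen holding the stromal cells, so the harvest should be strongly epithelial before freezing.

Your thawing and staining routine is familiar from blood cells and cultured lines. It relies on a suspension that DMSO can penetrate, antigens that survive handling, and reasonably similar survival among cell types. Dissociated amnion cells fit those requirements well enough. Could freezing nevertheless strip markers or selectively kill epithelial cells? Either would lower the positive fraction, and values above 90% leave little room for such an effect. Creating that purity artificially would require the opposite bias: a 70% epithelial harvest would need roughly fourfold better epithelial survival. There is little reason to expect that, and consistent results across 1–36 months also argue against progressive storage damage.

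I would read this as the expected composition of a selective epithelial isolation. EpCAM marks the epithelial cells, and CD49f is the integrin α6 that anchors them to basement-membrane laminin. CD45 is below 1% because the tissue has no vessels and its resident macrophages mostly stay in the stroma. The few percent of CD105-positive cells are probably minor stromal carryover, perhaps with some epithelial cells expressing it weakly. If the markers share a tube, EpCAM co-staining will distinguish these. Report the figures as percentages of live, thawed cells.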